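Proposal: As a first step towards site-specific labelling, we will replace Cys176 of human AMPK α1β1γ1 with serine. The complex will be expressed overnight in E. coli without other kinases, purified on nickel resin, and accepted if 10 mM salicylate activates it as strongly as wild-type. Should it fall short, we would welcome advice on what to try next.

Review: Your acceptance test assumes that a small substitution changes only its target. Because a protein's functions depend on common machinery, a second one can disappear and be mistaken for the first. In phospholipase D1, an alanine meant only to block phosphorylation reportedly abolishes resting activity too, for unknown reasons.

Here, removing the thiol also removes a modification that supports the drug pocket. A weak salicylate response would suggest that the cysteine is needed for folding, and you might abandon a sound construct.

Bacterial wild-type carries about 60% β1-Ser108 autophosphorylation. C176S lacks it, yet is still allosterically regulated. Before recloning, blot both for pSer108, pThr172 and total α1 and β1, expecting pSer108 only in wild-type and pThr172 in neither. Then give the mutant A-769662 together with AMP, which should activate it synergistically. After CaMKK2 and MgATP, it should respond to each separately. If it passes, keep it, and match its phosphorylation to wild-type before repeating the salicylate test.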